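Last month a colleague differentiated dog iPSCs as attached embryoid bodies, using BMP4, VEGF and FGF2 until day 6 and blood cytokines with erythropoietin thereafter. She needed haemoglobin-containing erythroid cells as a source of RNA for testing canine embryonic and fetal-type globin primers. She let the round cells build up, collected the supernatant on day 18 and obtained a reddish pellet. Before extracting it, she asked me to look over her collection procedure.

Her collection suits her purpose, and she should extract the RNA. A late harvest causes trouble in this system when the target is the CD34+CD45+ progenitor. That population shows up around days 6–7 and can be lost by day 9, so a well crowded with floating cells is a poor guide for anyone hoping to sort it.

She, however, needs erythroid cells. Those are what accumulate through day 18, and later cultures express the embryonic and fetal-type globins her primers are meant to detect. The loss of double-positive cells costs her nothing. Moving to day 7 would give her fewer round cells at a less mature stage, and daily CD34/CD45 staining would answer a question she is not asking.

The usual checks are enough. She should examine a stained cytospin if she kept an aliquot, since colour alone does not establish purity. She can then extract and DNase-treat the RNA, run no-template and no-reverse-transcriptase controls, and confirm that each primer pair gives a single product of the expected size.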